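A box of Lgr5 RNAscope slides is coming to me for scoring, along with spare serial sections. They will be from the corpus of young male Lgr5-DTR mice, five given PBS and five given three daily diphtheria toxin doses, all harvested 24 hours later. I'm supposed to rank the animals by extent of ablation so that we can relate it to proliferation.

Ranking by dots could make a well-ablated stomach look like a failure. Remaining gland and isthmus cells can keep a section Lgr5-positive after its chief cells have gone.

I'll stain the spare sections for gastric intrinsic factor (GIF) and count vertically cut glands blind. Each animal's score will be 1 − (GIF+ cells per gland ÷ PBS average). Since Lgr5 findings vary among labs, I'll plot the RNAscope signal against those scores to see whether it tracks cell loss in ours. The ranking for the proliferation analysis will come from GIF.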